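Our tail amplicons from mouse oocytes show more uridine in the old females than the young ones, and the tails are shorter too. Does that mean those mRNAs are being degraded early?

Not necessarily. Short, uridylated tails fit earlier decay, but they fit delayed clearance just as well. TUT4 and TUT7 preferentially uridylate short tails to mark oocyte transcripts for removal, so these intermediates can accumulate either because more are made or because they are destroyed more slowly. Oocytes also store many stable mRNAs with short tails, so the main consequence could be less translation.

First, compare uridylation between ages within matched tail length bins. If the difference disappears, the extra uridine probably just follows from the shortening. Separate single U additions from runs of two or more, since 3' terminal oligo(U) on tails below about 25 nt is the stronger decay signal. An RT primer ending in T's will undercount these. If the extra U sits at the UTR junction instead, amplicons may overstate it, so check that it isn't genomic and confirm it in an independent library, such as ribodepleted RNA-seq, before interpreting it. Check that the stages match too, because deadenylation accelerates once meiosis resumes, and even GV oocytes differ according to their chromatin configuration.

Then measure abundance by RT-qPCR at GV, MI and MII, using equal numbers of oocytes, perhaps 10 to 20 per pool, from at least three females per age. Add a spike-in at lysis and include a couple of transcripts whose tails don't change. Use random or gene-specific priming, because oligo(dT) underdetects short tails and can make deadenylation look like degradation.

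Equal starting levels followed by a faster fall in old oocytes would support early decay, while persistence at MII would indicate impaired clearance. Fully grown oocytes are essentially transcriptionally silent, so you don't need a transcription inhibitor. If levels are already lower at GV, less may have been made during growth, and following oocytes held in milrinone for 24 hours would help reveal ongoing loss. If abundance is the same throughout, test translation with a reporter carrying the relevant 3' UTR.

For now, you can report that amplicon sequencing shows shorter tails with more uridine with age, noting that the uridine could be partly technical until confirmed by another method.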